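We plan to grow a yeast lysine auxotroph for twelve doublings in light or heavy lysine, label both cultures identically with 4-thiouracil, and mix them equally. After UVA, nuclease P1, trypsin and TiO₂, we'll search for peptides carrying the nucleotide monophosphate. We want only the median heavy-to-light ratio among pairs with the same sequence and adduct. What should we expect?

Incomplete isotope labelling is the customary worry, but twelve doublings leave a negligible amount of the original protein.

More interesting is that your search accepts just one form of a product that has several. Such narrowness depresses totals, and distorts comparisons if the overlooked share differs between the sides. Short PCR targets undercount papillomavirus integration in this way, by missing breaks elsewhere in the viral genome. In your workflow the commonest adduct can carry two phosphates (+385.9916 Da), so a census of crosslinks made with your list could fall well short.

You, however, are taking ratios within pairs. The partners differ only in isotopes and pass through the same tube, so whatever fraction of the light peptide ends up in an unsearched form, the same fraction of the heavy one does too. Run the monophosphate search as planned, and expect a median close to one.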